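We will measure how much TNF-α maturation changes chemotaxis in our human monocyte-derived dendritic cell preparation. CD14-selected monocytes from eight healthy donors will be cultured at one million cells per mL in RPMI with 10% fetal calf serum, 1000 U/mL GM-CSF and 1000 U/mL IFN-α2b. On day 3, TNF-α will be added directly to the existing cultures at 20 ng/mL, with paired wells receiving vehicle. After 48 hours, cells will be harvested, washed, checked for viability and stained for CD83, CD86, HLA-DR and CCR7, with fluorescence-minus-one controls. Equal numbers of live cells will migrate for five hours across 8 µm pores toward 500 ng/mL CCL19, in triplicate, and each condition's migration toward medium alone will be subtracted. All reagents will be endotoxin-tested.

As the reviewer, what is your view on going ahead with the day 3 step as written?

These cells are differentiated with IFN-α rather than IL-4, which affects what the day 3 addition means. Cells grown in IL-4 are usually immature when TNF-α arrives, with little CCR7. After three days in IFN-α, I would expect some to express CD83 and CCR7 already and to migrate toward CCL19. Because the medium stays in place, the vehicle wells may also continue maturing until day 5.

That would undermine a comparison of immature and mature dendritic cells. The applicants, however, ask how much TNF-α changes their own preparation, and paired vehicle wells of the same age give exactly that baseline. Residual interferon and anything the cells have secreted are present in both arms at the moment of addition. Washing on day 3 would introduce cytokine withdrawal and handling, changing the preparation they want to characterize. A small increment would be a legitimate result, and the CCR7 and CD83 stains will help show whether it reflects an already advanced starting state.

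Cells grown in interferon may also survive less well by day 5, and TNF-α could alter their survival. Checking viability and loading equal numbers of live cells largely prevents death from appearing as poor chemotaxis. A change in general motility is addressed by subtracting each condition's own migration toward medium, while the harvest wash limits cytokine carryover into the chamber. Endotoxin testing makes unintended maturation by contaminated reagents unlikely, and pairing within eight donors accounts for their differing baselines.

I cannot predict how large the effect will be, but I am fairly confident that this design measures the one the applicants describe. I recommend going ahead with the day 3 step as written.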